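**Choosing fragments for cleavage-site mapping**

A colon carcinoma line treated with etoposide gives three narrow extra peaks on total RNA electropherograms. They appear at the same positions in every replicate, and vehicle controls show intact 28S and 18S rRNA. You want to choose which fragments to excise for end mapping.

Before excising anything, test the cultures that supplied the RNA for Mycoplasma by PCR. Chemotherapy typically degrades rRNA into diffuse fragments in clean cells, and infection can turn that smear into sharp bands. Replicates share their stock's infection, and infected controls can have intact RNA, so neither protects you from mapping a product of contamination.

If the test is positive, repeat the treatment in clean cells, or cured and retested ones. A switch to a smear implicates infection. Apoptosis can also give discrete fragments, so map the bands if they persist in clean cells.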